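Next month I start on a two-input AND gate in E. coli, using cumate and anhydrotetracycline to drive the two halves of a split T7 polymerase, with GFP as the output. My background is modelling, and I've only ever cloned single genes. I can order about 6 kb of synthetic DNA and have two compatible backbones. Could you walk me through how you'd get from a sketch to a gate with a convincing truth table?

I'd use a published split, such as the one near residue 179. Put one fragment under CymR and the other under TetR on your lower copy plasmid, with T7-driven GFP on the second. For cumate, I'd order P_CymRC and codon-optimized cymR with wild-type Ser110 and Ala171, since the evolved CymR^AM leaks more, at least on pBBR1. The polymerase and repressors total about 4 kb, leaving room for GFP and control elements. Use Golden Gate assembly with swappable, initially weak ribosome binding sites, then sequence both plasmids. Choose MG1655 or DH10B, since DE3 strains already make T7 polymerase.

Test each sensor with GFP on your backbone first. Then run a grid spanning 0 to 200 µM cumate and 0 to 100 ng/mL anhydrotetracycline, protected from light, recording growth and fluorescence.

A convincing table shows all four states on three days, with cytometry, controls lacking each fragment, and at least tenfold separation from the highest off state. If one input alone gives signal, weaken expression of the other fragment.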